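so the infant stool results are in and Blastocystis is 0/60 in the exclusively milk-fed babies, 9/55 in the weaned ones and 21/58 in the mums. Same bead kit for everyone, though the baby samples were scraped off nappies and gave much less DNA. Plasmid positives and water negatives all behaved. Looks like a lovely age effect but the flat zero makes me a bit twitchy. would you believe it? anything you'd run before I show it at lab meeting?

I'd believe the direction, since Blastocystis is usually rare in young milk-fed infants and becomes commoner with age. I wouldn't trust the zero itself yet, because your plasmid and water controls don't show whether the nappy samples yielded amplifiable DNA. The nine weaned positives are reassuring if they also came off nappies, but milk stools are runnier and soak in more, so you may have collected less.

I'd run these, in order:

1. Run a bacterial 16S qPCR on the infant extracts, alongside some mums and an extraction blank. Too little stool is the likeliest technical problem, and low total yield alone can't settle that, since it's normal in young babies. Treat samples near the blank as uninformative, and re-extract from more material.
2. Spike about 100 copies of your plasmid into the milk-fed extracts and into water. A delay of more than about two cycles, or a lost band, suggests inhibition. Retest those at 1:5 and 1:10, or clean them up, bearing in mind that dilution costs sensitivity.
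3. Mix a little positive maternal stool into a few milk-fed stools, then extract half directly and half after a few hours on a nappy. Compare both with the same amount of positive stool extracted alone. This tests the whole process, including losses to the absorbent gel. If the nappy is the problem, collect onto a non-absorbent liner next time.

If time is short, do the first two on a dozen milk-fed samples, including the lowest yields and babies whose mums are positive. Sequencing a few weaned positives would also confirm that they're Blastocystis.

I'd show it at lab meeting either way, as "not detected in 60", with a 95% confidence interval of about 0 to 6% and any pending checks noted. Age and weaning go together here, so you can't yet say which is responsible.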